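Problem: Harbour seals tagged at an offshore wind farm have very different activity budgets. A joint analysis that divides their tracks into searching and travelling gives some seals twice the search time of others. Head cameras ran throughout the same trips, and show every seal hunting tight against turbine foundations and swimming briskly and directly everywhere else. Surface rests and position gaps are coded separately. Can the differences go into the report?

Diagnosis: Such differences can be artificial when animals search at more than one scale. A pooled two-state hidden Markov model may then put slow, meandering search into transit, removing more search time from some individuals than from others. That possibility normally calls for comparison with a pooled model that separates focused search, broad search and transit.

The footage settles the question for these trips. It covers every animal throughout, and it shows one compact kind of hunting joined by direct swims. There is no broad search to misplace.

Action: Keep the existing two-state analysis and finish the routine checks. Make sure that different starting values reach the same best likelihood, that the fitted step and angle distributions follow the data, and that decoded search falls at the foundations. Report each seal's search intervals as a proportion of its usable time, with uncertainty. A lower BIC for three states would not by itself justify a change, since BIC often favours additional states. The contrast can be reported as a difference in time allocation on the recorded trips.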